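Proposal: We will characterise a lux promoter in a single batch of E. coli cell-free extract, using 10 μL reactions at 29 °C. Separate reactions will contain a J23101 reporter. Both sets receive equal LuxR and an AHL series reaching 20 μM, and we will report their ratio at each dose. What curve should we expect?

Review: Variation between extracts would be most readers' complaint, but you use one batch. Mine is that the calibrator is presumed constant across the very series being tested. Whenever it isn't, its trend is printed onto the answer. Mass spectrometrists see lipid readings creep over days because the response relative to a labelled standard shifts, for reasons still unexplained.

If J23101 weakens along your series, the curve will rise too far, and may keep climbing after the lux promoter has levelled off.

In living E. coli, LuxR with AHL can repress J23101. The mechanism is unknown, so I can only suspect it in extract. Normalise all doses to J23101 with LuxR and solvent alone. Separately, test J23101 with neither component, each alone and both, beside a PlacIQ control. Specific repression should appear only with both and spare PlacIQ. Keep those doubly treated reactions out of the denominator.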